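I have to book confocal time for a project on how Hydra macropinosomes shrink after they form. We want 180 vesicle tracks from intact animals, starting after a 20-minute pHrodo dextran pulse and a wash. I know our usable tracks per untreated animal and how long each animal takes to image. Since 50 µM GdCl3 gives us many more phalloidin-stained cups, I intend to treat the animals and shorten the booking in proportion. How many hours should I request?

Request the hours you would need without gadolinium. Every track requires a filled vesicle, and this treatment enriches cups without a detectable gain in filled vesicles after such a pulse. Cups may accumulate because they stall or abort. Dividing your booking by a k-fold cup increase would leave you with roughly 180/k tracks.

1. Calculate animals as 180 divided by usable tracks per untreated animal, for the same imaged area.
2. Multiply by imaging hours per animal and add setup time. If you compare treated and control groups, book that much for each.
3. Shorten the booking only if a dextran pilot shows a gain. Use at least three independent preparations of about ten animals per condition, pulsed in parallel, and analyze animals within preparations.
4. Stagger the work so that each animal is washed, relaxed in 2% urethane and imaged immediately. Urethane is cytotoxic, so keep recordings short.
5. Check track yield after the first treated batch.

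The uptake evidence is limited, so your pilot could still reveal a modest change.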